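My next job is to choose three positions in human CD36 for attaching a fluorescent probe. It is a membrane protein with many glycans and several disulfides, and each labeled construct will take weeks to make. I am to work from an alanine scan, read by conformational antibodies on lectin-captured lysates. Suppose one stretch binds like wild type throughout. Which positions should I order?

Choosing that stretch means betting that its fold tolerates change, and all I have is binding to solubilized, captured protein. In hepatitis C E1E2, especially the E2 back layer, mutants can pass such an ELISA while looking globally misfolded by flow cytometry. Nobody knows why, or which readout is truer. For CD36 that is only a risk, but checking costs a few plates.

I'll take about ten passing mutants, covering my favorite sites and some buried and conserved positions. After titrating the antibodies on wild type, I'll split replicate transfections between flow cytometry of fixed, permeabilized cells and ELISA at both the original and linear-range dilutions. Wild-type, mock, misfolded and expression controls go alongside. A mutant gets flagged if every conformational antibody falls under half of wild type after mock subtraction.

Agreement lets me shortlist from the ELISA, and if dilution produces agreement I'll use the diluted conditions. Persistent disagreement means retesting the stretch both ways and marking discordant sites format-dependent. Even a double pass can lose function, so I'll hold the order until my shortlist also passes a ligand uptake assay.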